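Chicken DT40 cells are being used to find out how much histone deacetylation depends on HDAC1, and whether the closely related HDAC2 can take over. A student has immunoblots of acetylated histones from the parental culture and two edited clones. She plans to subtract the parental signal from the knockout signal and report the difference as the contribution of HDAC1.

Each band reflects the combined work of whichever enzymes the cells contain. As a simple model, write deacetylase activity as aT + bP, where T and P are the amounts of target and paralog, and a and b are their activities per unit. Editing sets T to zero and leaves the paralog at a new level, Q. Therefore:

Activity lost = aT + b(P − Q).

Subtraction isolates the target only when Q equals P. A rising paralog hides part of the loss, and a falling one exaggerates it. If T was zero, nothing was removed. If P and Q are both zero, the clone lacks both enzymes and compensation was never tested.

Acetylation alone cannot separate these cases, so the amounts must be measured. Even wild-type cells can hold a zero, as with FASTKD2 in human HAP1, although that finding differs between laboratories.

First assay the target and every paralog in your own parent by RT-PCR and immunoblot, against an expressing line. Change lines or restore whatever is missing. Then blot the clones to obtain Q.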